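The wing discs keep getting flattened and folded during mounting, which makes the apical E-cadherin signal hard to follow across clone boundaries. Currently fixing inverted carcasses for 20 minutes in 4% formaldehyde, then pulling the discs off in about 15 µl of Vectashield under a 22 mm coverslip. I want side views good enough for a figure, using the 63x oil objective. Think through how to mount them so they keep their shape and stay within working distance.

Add a spacer, because 15 µl under that coverslip leaves only about 30 µm, which squashes discs.

1. Keep your fixation, then equilibrate carcasses in Vectashield for an hour to limit distortion.
2. Stick two strips of double-sided tape, about 80 µm thick, on the slide.
3. Arrange discs in a small drop on a poly-L-lysine-coated No. 1.5 coverslip, peripodial side against the glass. This keeps apical junctions well within the typical 140 to 190 µm working distance.
4. Lower the slide onto it, fill from the edge and seal. Avoid hard-setting mountant, which flattens tissue.
5. Take 0.2 to 0.3 µm z steps and reslice.

If discs still touch both surfaces, use a 120 µm spacer. If side views blur with depth, try a glycerol objective.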